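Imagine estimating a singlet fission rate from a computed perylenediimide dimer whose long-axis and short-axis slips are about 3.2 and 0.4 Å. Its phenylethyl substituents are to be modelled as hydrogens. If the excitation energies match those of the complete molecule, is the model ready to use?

At fixed energies, the rate scales as V², where V couples the singlet to the triplet pair. Hence

model rate / full-chain rate = (V_model/V_full)².

Matching excitation energies does not constrain this ratio. For this perylenediimide packing, hydrogen or methyl preserves those energies but lowers V about 40%, giving 0.6², or roughly a third of the rate. Ethyl holds V within about a tenth, and thus V² within about a fifth.

These factors belong to this geometry, so elsewhere compute both couplings under identical conditions before accepting a cap. Here, keep at least ethyl.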